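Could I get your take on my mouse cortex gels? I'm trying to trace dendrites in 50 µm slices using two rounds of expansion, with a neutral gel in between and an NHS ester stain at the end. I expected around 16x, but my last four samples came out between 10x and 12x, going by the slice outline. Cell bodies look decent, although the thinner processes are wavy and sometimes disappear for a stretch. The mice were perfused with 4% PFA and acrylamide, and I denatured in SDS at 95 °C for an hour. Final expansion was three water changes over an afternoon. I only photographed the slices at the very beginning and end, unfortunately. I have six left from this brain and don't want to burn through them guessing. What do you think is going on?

My best bet is incomplete softening of the tissue, possibly with unfinished swelling. An hour is short for perfused cortex, and uneven resistance would explain distorted processes beside decent cell bodies.

First, put an existing gel in plenty of fresh deionized water, changing it hourly and then leaving it overnight. Three changes often aren't enough for a final gel. Check the gaps in a z-stack too, since wavy dendrites leave the focal plane.

If it doesn't grow, halve one slice and compare your current denaturation with about four hours at 75 °C. Check your first crosslinker, because DHEBA degrades at 95 °C, which could itself cause distortion. If it is bis, try two to three hours at 95 °C instead. Run a blank gel alongside and photograph everything beside a ruler at each stage.

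Expect roughly 4x after round one. If only the tissue falls short or puckers, denature longer. If the blank does too, replace the acrylate. Shrinkage during neutral embedding comes straight off your total, so keep that solution salt-free. If only the last swelling disappoints and your gels are cleavable, use fresh cleavage solution and thinner pieces. If they're uncleaved bis, leftover vinyl groups can bond the networks together and may limit or distort swelling. Quench the expanded first gel, and later the neutral gel, in 0.2% each of APS and TEMED in water for 2.5 hours at 37 °C, washing twice for 30 minutes afterwards. The benefit is uncertain, so compare with an unquenched half slice.

Should gaps persist at full expansion, suspect poor anchoring or weak contrast, and try overnight formaldehyde and acrylamide incubation or more NHS dye. An undistorted 12x may well be enough for tracing.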